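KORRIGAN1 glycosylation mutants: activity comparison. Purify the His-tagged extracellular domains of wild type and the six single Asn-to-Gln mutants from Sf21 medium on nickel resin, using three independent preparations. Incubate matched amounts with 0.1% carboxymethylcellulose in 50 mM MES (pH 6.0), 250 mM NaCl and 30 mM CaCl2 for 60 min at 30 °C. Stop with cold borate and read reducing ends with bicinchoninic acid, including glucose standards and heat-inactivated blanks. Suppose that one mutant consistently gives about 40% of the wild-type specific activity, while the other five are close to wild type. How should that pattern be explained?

Replacing Asn with Gln prevents glycan attachment at that site while barely changing the side chain, and the assay counts the reducing ends created by cellulose cleavage. With matched protein and three independent preparations, a consistent 60% loss reflects less active enzyme rather than poorer yield. The pattern means that one glycosylation site is needed for full activity, while the other five are individually dispensable under these conditions. Most likely, its glycan helps the domain fold or hold its active shape, although it is not essential for catalysis. Removing the same glycan by changing the site's Ser or Thr to Ala would confirm that the sugar matters rather than the Asn itself.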